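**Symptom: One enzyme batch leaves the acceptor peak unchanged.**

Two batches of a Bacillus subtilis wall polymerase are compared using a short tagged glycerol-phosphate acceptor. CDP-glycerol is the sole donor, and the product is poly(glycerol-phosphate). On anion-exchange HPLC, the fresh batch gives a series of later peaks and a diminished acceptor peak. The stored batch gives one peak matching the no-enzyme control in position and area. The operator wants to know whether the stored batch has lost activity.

**Cause:** A series of later peaks forms because every transfer adds a negatively charged glycerol-phosphate, making the chain bind the column more tightly. An unchanged acceptor peak here means that no detectable extension occurred.

That reading would be unsafe for an enzyme alternating galactose with glycerol-phosphate. The neutral sugar shortens retention, offsetting the charged unit, and short products then need a high-percentage polyacrylamide gel to reveal them. This reaction contains only CDP-glycerol and makes a homopolymer, so no neutral residue is added to cancel the shift. The fresh batch also shows that the column separates the products.

**Action:** Score the chromatograms as usual. Integrate the acceptor and later tagged peaks, then divide the summed product area by the total tagged area to estimate conversion. Compare batches at equal protein concentration and incubation time, using the same donor stock. If the stored batch still matches the no-enzyme control, report it as having no detectable activity under these conditions and replace it. No gel is needed for this decision.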